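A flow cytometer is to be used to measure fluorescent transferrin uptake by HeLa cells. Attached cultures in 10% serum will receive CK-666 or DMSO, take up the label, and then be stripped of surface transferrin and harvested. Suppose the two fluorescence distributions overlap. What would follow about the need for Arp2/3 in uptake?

Fluorescence reflects uptake supported by whatever actin remains. Overlap can therefore arise because branches are unnecessary or because they survived, as they can abundantly with CK-666 in 2–10% serum. Separating these explanations requires strong inhibition. For HeLa, use about 18 hours in 0.1% serum, followed by 200 µM drug for 4 hours at that serum level. Starvation itself affects clathrin coats, so starve the DMSO cultures identically. The cytometer cannot see branches, so score the fraction of coats touching them in parallel platinum replicas. Interpret overlap once treated coats largely lack branched actin.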